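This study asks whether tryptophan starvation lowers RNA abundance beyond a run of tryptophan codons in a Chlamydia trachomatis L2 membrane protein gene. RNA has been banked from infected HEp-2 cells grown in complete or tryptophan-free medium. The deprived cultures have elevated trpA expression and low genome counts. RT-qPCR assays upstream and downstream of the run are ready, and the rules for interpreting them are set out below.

We will compare 2^(Ct5′ − Ct3′) between conditions. An unchanged ratio in banked samples will mean only that medium-only limitation produced no detectable polarity, because withdrawal can induce trpA and restrict growth without polarizing ytgCR. A broader negative conclusion will require new cultures given 120 µM indolmycin in tryptophan-free medium, vehicle and replete controls, and confirmation with titrated interferon-gamma. The harsher treatments must lower our positive control, ytgD:ytgA, below its replete value, or a negative will be inconclusive. Because evidence for the treatment difference is limited, we will also assay ytgCR throughout.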